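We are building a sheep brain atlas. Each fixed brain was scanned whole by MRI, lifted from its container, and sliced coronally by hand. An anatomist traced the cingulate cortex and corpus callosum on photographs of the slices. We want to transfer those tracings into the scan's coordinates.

The knife crosses tissue as it lies. Since scanning, the fissure may have opened and the hemispheres probably slid lengthwise. Undoing that motion breaks the cut into two offset surfaces, which one smooth fit cannot follow.

Therefore, register twice, using each hemisphere's 3D mask. Each half also bends, so finish by optimizing sparse in-plane and depth displacements together. Human brains can need 6 to 7 mm of depth freedom. Restore continuity with T = wT_left + (1 − w)T_right, where w falls smoothly from one to zero across the midline. Support is only visual, so check independent landmarks in your sheep.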